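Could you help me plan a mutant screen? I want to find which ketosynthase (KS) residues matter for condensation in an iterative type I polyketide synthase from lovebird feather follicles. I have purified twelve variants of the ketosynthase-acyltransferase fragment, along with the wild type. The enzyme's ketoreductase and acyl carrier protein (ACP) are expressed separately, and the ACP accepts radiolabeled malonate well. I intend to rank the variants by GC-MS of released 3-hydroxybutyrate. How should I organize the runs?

Your ACP has been cut from its synthase. Such a carrier can load normally yet give no product with an active KS, making every variant look dead.

In your first run, test wild type with your ACP and, in parallel, *E. coli* holo-ACP at matched holo concentrations. This naturally free-standing carrier can succeed where new boundaries and conditions fail, although the evidence is limited to one bird enzyme. Verify carrier loading and KS priming by mass spectrometry, then screen with a carrier that gives KS-dependent product. If neither does, also suspect the KS fragment and try the intact synthase.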